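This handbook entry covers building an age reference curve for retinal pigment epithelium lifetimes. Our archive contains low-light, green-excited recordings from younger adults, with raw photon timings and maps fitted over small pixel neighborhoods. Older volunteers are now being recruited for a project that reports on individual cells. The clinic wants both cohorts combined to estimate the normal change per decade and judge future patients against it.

1. Reprocess both cohorts identically. Whole-cell fits tend to give longer lifetimes than neighborhood fits, possibly by capturing the slow tail better. Age also lengthens lifetimes, so mixing methods could exaggerate the slope.
2. Outline complete cells, trim one-pixel borders, and combine each interior's raw histograms, because single pixels contain few late photons.
3. Require 300 photons and fit two exponentials by maximum likelihood, which suits low counts. Record τm = (a₁τ₁ + a₂τ₂)/(a₁ + a₂).
4. Run neighborhood fits too, and tabulate paired differences in each cohort. The offset is not found uniformly across labs and can vary with brightness and estimator, so never borrow a correction.
5. Flag unusual cells by phasor position, because their fitted components are unreliable. Use g = Σh(t)cos(2πft)/Σh(t) and s = Σh(t)sin(2πft)/Σh(t), for histogram h and laser repetition rate f.
6. Regress each person's average τm on age, since cells from one eye are not independent. Store the settings with the curve so that patients receive matching analysis.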